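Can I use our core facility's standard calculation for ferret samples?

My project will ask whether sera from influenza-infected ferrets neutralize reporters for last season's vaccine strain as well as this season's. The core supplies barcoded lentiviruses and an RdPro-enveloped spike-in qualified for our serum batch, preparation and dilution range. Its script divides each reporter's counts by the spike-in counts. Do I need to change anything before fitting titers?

No, the script is doing the right thing. Dividing by a spike-in goes wrong when serum reduces infection by the spike-in itself, because the test virus then appears to survive better than it does. That inhibition has been described for VSV-G lentivirus exposed to sera from influenza-infected ferrets.

Your standard carries RdPro, which those sera reportedly spare. It is also qualified for your own samples as you will use them, so you are not relying on the envelope's reputation.

Include the standard at roughly 1% of the viral DNA recovered from no-serum wells, and put such wells on each plate. For every dilution, calculate reporter counts divided by RdPro counts. Divide that value by the average of the same ratio in the no-serum wells to obtain fraction infectivity. Fit a curve for each serum and reporter, and read off the reciprocal dilution that leaves half the infectivity.

Leave the script as it is, and compare the two seasons by the ratio of their titers within each animal.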